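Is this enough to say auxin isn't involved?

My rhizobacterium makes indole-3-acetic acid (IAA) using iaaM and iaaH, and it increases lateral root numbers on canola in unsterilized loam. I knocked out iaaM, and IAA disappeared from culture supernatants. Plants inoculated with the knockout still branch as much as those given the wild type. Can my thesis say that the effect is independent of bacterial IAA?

Best answer: Not yet. Your knockout retains IaaH, which could make IAA from indole-3-acetamide supplied by roots or neighboring microbes. Your flasks lack those sources.

Delete iaaH in frame in the same parent and compare all three strains in loam. Also culture each with and without a noninhibitory dose of indole-3-acetamide, measuring IAA and root activity against solvent and precursor-only controls. If only the iaaH deletion reduces branching, and feeding rescues only the iaaM knockout, borrowed precursor probably explains your result. Until then, call iaaM dispensable and IAA's role unresolved.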